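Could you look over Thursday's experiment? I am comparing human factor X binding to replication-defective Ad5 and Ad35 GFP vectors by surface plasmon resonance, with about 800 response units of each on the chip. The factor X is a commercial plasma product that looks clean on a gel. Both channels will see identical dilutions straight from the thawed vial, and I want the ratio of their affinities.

Add one treatment before diluting. Bring the factor X to 125 µM GGACK, hold it on ice for 30 minutes, dialyze into your calcium-containing assay buffer at 4°C, and remeasure its concentration. Use this for both vectors.

GGACK permanently inactivates factor Xa, a protease that can contaminate plasma preparations at levels gels miss. Because Xa upsets measurements with some adenovirus types and spares others, identical dilutions can still give a false ratio. Published comparative support is thin, so check the effect by running inhibited and mock-treated protein on fresh surfaces.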